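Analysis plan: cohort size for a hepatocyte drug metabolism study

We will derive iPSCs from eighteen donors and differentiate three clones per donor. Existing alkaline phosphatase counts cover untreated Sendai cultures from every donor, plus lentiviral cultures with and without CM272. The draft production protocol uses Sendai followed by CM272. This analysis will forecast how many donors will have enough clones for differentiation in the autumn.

The forecast will use untreated Sendai counts only, and production will omit CM272. Expected clones per donor will equal wells × untreated colonies per well × the fraction surviving expansion and quality control.

The lentiviral gain will not be applied, because the drafted combination could leave all eighteen donors without clones, however many wells are seeded. CM272 induces interferon genes, which probably suppress the RNA replication Sendai depends on. As evidence is sparse, spare cells may be used to check the combination against vehicle. Donors needing enhancement will move to episomal plasmids with CM272.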